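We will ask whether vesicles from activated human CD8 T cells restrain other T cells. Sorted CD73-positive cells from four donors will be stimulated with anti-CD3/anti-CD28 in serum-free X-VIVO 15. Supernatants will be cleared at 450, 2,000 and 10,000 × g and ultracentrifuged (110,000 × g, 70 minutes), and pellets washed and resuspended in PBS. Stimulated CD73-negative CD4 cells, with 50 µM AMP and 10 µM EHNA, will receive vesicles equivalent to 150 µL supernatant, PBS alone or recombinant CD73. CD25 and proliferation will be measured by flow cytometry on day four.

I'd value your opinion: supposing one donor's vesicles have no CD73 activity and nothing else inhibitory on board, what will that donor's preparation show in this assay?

Consider what a responder CD4 cell encounters in that well. It receives activating signals while surrounded by AMP, but has little ability to convert that AMP to adenosine. EHNA preserves any adenosine that appears, yet does not generate it. With inactive vesicles, the cell's A2A receptors should see much the same environment as with PBS.

I did wonder whether material pelleting alongside the vesicles could suppress it anyway. Serum-free X-VIVO 15 avoids serum vesicles and serum nucleotidases, although it contains proteins that can aggregate. Your clearing spins remove debris, and the wash greatly dilutes soluble cytokines, metabolites and stimulating antibodies. The remnant from just 150 µL of supernatant would have to be remarkably potent to restrain a stimulated T cell, so this is unlikely to matter.

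Over four days, some responders might acquire CD73, or a few sorting contaminants might supply it, allowing a little adenosine to accumulate. That would happen equally in the PBS wells, which also contain AMP and EHNA. It would only obscure the comparison if it caused near-maximal suppression, and further suppression by recombinant CD73 would show that it had not.

I expect that donor's preparation to look like the PBS control, with high CD25 and vigorous proliferation on day four. Recombinant CD73 should reduce both, as should vesicles from donors with sufficient enzyme activity. The assay should correctly report this preparation as non-suppressive.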